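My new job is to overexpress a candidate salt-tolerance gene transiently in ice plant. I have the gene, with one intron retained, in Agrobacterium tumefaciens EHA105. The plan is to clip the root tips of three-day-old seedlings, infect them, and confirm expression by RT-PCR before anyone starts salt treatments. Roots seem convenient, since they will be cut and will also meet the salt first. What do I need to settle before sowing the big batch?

I need to settle which organ goes in the tube. With EHA105 and pBISN1, clipping three- to five-day-old ice plant seedlings raises the proportion that turn blue for GUS, yet their roots stay unstained. Most of the color is in the cotyledons. If I test only roots and get nothing, I could waste weeks rebuilding a good plasmid.

So I will still clip, but start with one pilot batch. After two days of co-cultivation, a wash and a day on timentin, I will separate cotyledons, hypocotyls and roots and run RT-PCR on equal amounts. My primers must distinguish the spliced transgene message from the native one. Requiring splicing also stops lingering bacteria from fooling me.

Are cotyledons sure to work? I can rely on the staining pattern for pBISN1 at this age. For my gene and a more sensitive assay, they are only the best first try, since roots might take up DNA and express it too weakly to stain. I will confirm expression in the organ that leads the pilot, and I won't reject the construct over an empty root lane.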